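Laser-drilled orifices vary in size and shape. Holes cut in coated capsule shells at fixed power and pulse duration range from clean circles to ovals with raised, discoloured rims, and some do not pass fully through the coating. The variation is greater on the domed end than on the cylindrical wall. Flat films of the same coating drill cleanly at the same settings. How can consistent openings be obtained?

The likeliest cause is curvature, which moves the surface out of focus and tilts it to the beam, giving oval or incomplete holes. Drill the cylindrical wall if the design allows, and work through these in order:

1. Fix the position and focus. Hold each shell on a snug mandrel, with the beam perpendicular to the surface and focused on it. If the hole must be in the dome, centre it on the apex.
2. Check coating thickness. Dipped coatings often pool at the dome, so section a few shells and compare them with your films. Apply thinner coats and rotate during drying if thickness varies.
3. Reduce heating. Raised, discoloured rims indicate melting or charring, possibly of the underlying shell. Use several shorter pulses with cooling intervals and gentle air assist.

To separate the causes quickly, drill flat film tilted by 20 to 30 degrees, then level but 0.5 to 1 mm out of focus. If this reproduces the defects, a better fixture is the priority. Round but incomplete holes in well-aligned shells point to thickness.

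Confirm the settings by measuring about ten holes under a microscope. On gelatin shells, a brief dab of aqueous dye helps reveal breakthrough. If variation persists, trace a small circle in several light passes, or use a microdrill with a depth stop.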